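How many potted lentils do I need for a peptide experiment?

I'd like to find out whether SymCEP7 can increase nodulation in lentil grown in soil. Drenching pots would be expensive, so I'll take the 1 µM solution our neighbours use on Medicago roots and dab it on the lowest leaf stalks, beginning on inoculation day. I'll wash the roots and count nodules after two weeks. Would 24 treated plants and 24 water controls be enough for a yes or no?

Best answer: You are putting a root concentration on shoots, and that matters more than your sample size. In Medicago on plates, 1 µM SymCEP7 promotes nodulation via roots but suppresses it via cotyledon petioles, where promotion takes just 10 pM to 10 nM. Nobody has established whether lentil in soil behaves likewise, so a negative result at 1 µM alone wouldn't give you your "no".

About 24 plants per group is sensible, but use four groups: water, 100 pM, 10 nM and 1 µM. Two successive hundredfold dilutions will give you the lower doses. Apply 10 µl per plant, starting no later than inoculation, renew it daily for five days, and count at 14 days.

If only the dilute solutions beat water, adopt one of them. If 1 µM beats water too, you can use either. If nothing does, try tenfold steps, and confirm that the peptide is active at 1 µM on Medicago roots pretreated for about two days. Should you have space for only one peptide group, make it 10 nM.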